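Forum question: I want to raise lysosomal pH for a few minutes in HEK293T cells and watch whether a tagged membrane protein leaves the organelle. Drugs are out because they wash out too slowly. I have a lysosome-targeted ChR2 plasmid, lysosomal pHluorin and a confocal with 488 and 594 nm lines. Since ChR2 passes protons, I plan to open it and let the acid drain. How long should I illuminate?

Best answer: Lysosomal pH reflects pumping as well as leakage, so proton permeability does not predict which way it moves. With V-ATPase running, ChR2 actually acidifies the lumen. It alkalinises only once the pump is blocked.

Swap it for the lysosome-targeted chloride pump NpHR3.0. Stimulate at 594 nm and image pHluorin with dim 488 nm light. Divide background-subtracted fluorescence by its prestimulation value, and expect a climb over one to three minutes. The evidence comes from HEK293T alone, so confirm that climb, with illuminated opsin-free cells staying flat, before tracking your protein.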